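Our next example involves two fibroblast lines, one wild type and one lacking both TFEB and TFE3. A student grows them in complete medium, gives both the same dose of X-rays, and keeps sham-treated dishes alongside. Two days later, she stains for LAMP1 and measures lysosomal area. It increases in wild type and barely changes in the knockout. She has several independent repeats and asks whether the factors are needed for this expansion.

You may remember that these knockouts need care when a treatment has to be taken in from the medium. Even when fed, they can accumulate less dextran and show no extra cholesterol after liposomes, so a cell that looks protected may just be unloaded. Results on that differ from lab to lab, and with such a cargo you would check uptake yourself and adjust concentrations until the contents matched.

Now, what did our student apply? She used X-rays. They deposit their energy whether or not a cell is pinocytosing, so the same exposure under the same conditions delivers the same dose to both lines. Her design is sound as it stands.

We therefore analyze it in the usual way. Average the lysosomal area for each condition within each independent repeat. Fit area against genotype, irradiation and their interaction, with repeat as a block. The interaction tells us whether the knockout's increase is smaller. If it is, she has evidence that the factors contribute to the expansion. She can strengthen that conclusion with the customary checks of nuclear translocation, target gene induction and rescue.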